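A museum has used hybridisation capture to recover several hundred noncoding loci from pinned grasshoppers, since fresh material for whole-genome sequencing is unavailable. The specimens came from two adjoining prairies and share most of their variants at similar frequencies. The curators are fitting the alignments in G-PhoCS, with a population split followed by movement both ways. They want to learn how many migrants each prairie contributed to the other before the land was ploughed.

A quick reading of one posterior could name the wrong prairie as donor. To see why, follow the ancestry of the captured sequences.

Two lineages in a diploid population B coalesce at rate 1/(2N). One or the other traces back to A at rate 2m, where m is B's immigrant fraction. Migration therefore comes first with probability 4Nm/(1 + 4Nm), already four-fifths at Nm = 1. Beyond that, lineages often cross repeatedly, blurring direction whatever the sequencing technique. This probably explains why replicate chains can disagree, although it establishes no sharp cutoff.

Since θ(B) = 4Nμ and M = m/μ, the mutation rate μ cancels, giving Nm(A to B) = M(A to B) × θ(B) / 4.

The procedure follows. Evaluate this both ways in three or more independently seeded chains, and display them separately. If either value passes about 1, question both. Then simulate matching sizes, split time and sampling with one-way and symmetric migration spanning Nm = 0.01 to 10, and fit each repeatedly. Assert direction only when the real chains agree and the simulated histories are recovered. Otherwise, conclude that exchange was high and its direction undetermined.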